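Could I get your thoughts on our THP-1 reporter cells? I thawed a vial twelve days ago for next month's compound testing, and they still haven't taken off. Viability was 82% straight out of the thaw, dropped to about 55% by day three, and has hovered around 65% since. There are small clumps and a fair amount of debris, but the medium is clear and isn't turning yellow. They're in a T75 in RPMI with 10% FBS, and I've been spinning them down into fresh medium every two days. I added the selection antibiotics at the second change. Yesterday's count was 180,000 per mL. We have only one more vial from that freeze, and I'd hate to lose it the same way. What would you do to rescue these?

I think they're rescuable. Most likely they're too sparse, and the repeated spins and early selection are holding them back. THP-1 cells depend on their own conditioned medium and can take two or three weeks to recover from a thaw. Here's what I'd do today.

1. Concentrate them to about 500,000 viable cells per mL. Spin once at 150 x g for 5 to 8 minutes. If you have 15 mL now, that means roughly 3.5 to 5 mL, depending on whether your count included dead cells. Use an upright T25 or a six-well plate.

2. Remove the selection antibiotics, since even resistant cells tolerate them poorly while recovering. Don't reuse the old medium, which contains them.

3. Use RPMI with 20% heat-inactivated FBS, 2 mM fresh glutamine and 10 to 25 mM HEPES.

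4. Stop spinning after that. Count every two or three days and feed by adding medium, keeping them between about 400,000 and 1 million per mL. Leave the small clumps and debris alone.

Viability should start climbing within a week. Once it's around 90% and they're doubling every two or three days, return to 10% serum, then restore selection after two good passages. Freeze backups as soon as you can spare the cells, and check the reporter with your positive control before testing compounds.

If nothing improves in a week, test for mycoplasma, which leaves medium clear, and try another serum lot. Check the incubator's CO2 too, particularly if the medium looks purple.

Keep the last vial frozen until you've done those checks. If you need it, thaw quickly, spin out the DMSO once, and start at 500,000 to 1 million cells per mL in 20% serum without selection. Expect a dip in viability over the first few days. I'd also ask about replacement lead times now, as a second recovery could run into your testing window.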